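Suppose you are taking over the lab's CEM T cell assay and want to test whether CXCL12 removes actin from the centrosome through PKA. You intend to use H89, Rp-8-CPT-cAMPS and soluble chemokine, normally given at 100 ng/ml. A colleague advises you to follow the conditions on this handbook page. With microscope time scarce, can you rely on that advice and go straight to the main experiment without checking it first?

Yes. The advice is to cut CXCL12 fourfold, and it is established for these cells and this readout. Rp-8-CPT-cAMPS leaves the H89-sensitive actin loss in place at 100 ng/ml but counters part of it at 25 ng/ml. The reason remains unsettled, which does not affect the procedure.

1. Incubate with 200 µM antagonist or vehicle for 30 minutes. Only the stimulus needs changing.

2. Divide both suspensions among 0, 25 and 100 ng/ml CXCL12, and fix at five minutes. The top dose alone would wrongly suggest that H89 acts through another kinase.

3. Calculate each drop from that suspension's own chemokine-free sample, since the antagonist raises resting centrosomal actin. These samples are part of the measurement and cannot be skipped.

4. Score inhibition when vehicle cells show a clear drop and treated cells show a smaller one. Actin can still fall under the antagonist at 25 ng/ml, although it stays above the untreated resting level.

Skip the pilot and book the microscope for these six conditions alongside your H89 samples.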